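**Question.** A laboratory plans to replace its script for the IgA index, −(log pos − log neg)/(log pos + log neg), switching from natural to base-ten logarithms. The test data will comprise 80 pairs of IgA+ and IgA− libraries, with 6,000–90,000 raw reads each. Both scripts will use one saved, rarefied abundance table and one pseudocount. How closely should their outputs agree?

**Model answer.** The change of base looks troublesome, but its constant factor cancels between numerator and denominator.

Less obviously, the paired measurements differ in depth, and an incidental quantity that feeds a score can create false contrasts. An enzyme may seem to favour methylated pectin, for example, when that preparation's shorter chains are probably responsible. Raw depth imbalance can likewise shift the IgA index despite equal rarefaction, so comparisons between subjects should record it, test it and adjust for it.

To create a contrast, though, imbalance must differ between the things compared. These scripts read the same table, so any depth effect enters both outputs identically. Compare them directly, with no depth covariate, and expect agreement to rounding error.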